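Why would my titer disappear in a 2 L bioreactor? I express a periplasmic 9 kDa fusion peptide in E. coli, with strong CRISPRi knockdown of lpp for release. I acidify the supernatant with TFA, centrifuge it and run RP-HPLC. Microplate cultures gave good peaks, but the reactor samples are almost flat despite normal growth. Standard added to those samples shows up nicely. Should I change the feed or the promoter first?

Flat traces like these can arise when strongly Lpp-depleted cells shed outer membrane vesicles, which probably carry the peptide through acid treatment without releasing it. Your added standard was never inside a vesicle, so it cannot test extraction. Plates can behave differently, possibly because reactor medium has more magnesium and calcium to stabilize vesicles.

Before changing the process, measure it another way. Pellet the cells and heat the supernatant in SDS sample buffer, with no acid, filtration or ultracentrifugation beforehand. Run dilutions on a 10–20% Tricine gel alongside a purified peptide series and a preinduction sample. Stain with Coomassie and quantify the intact band within the standards' linear range. Dividing its micrograms by the microliters of original supernatant loaded gives g/L.

If a clear band accompanies a flat trace, report the gel value, confirming identity by immunoblot if in doubt. Return to HPLC only when it matches the gel on early, middle and late reactor samples. Enclosure is an inference from one peptide and host, so let that comparison decide your case.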